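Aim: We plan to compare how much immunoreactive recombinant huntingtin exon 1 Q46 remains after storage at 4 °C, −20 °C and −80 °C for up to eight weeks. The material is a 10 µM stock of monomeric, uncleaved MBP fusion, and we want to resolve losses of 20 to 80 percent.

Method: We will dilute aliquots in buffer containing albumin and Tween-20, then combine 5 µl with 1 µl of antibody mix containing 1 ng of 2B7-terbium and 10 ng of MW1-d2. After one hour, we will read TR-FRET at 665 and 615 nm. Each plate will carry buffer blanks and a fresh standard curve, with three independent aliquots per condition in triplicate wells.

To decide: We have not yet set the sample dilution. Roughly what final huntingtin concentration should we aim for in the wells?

Our signal comes only from huntingtin carrying both antibodies at once, so the antibody amounts set the usable range. Taking an IgG as 150 kDa, 1 ng of 2B7-terbium in 6 µl is about 1.1 nM, or 2.2 nM of binding sites, and MW1-d2 is ten times that. If binding is tight, the donor will begin to fill at around a nanomolar of huntingtin, and the response will flatten. At tens of nanomolar, the two antibodies will increasingly sit on different molecules, and the signal should fall.

That matters because we are looking for losses. On the plateau, an aliquot could lose most of its protein and read as unchanged, and beyond it a loss could raise the signal. A thousandfold dilution sounds generous, but it gives about 8 nM in the well, probably on that plateau. A fresh standard curve would reveal the flat region, but couldn't recover values from it, and dividing by the 615 nm signal wouldn't help either.

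Going too low has its own cost, since an 80 percent loss must still stand clear of the blank. Adsorption during dilution could mimic a storage loss, but albumin and Tween should keep that small, and standards diluted the same way will share it. Aggregation during storage could bury the polyglutamine that MW1 binds, or bring several labels together. With MBP still attached we expect little of it, and hidden epitopes count as a real loss for our aim of measuring immunoreactive protein.

We should therefore aim for about 0.3 nM final, which occupies at most about a seventh of the donor sites. Losses of 20 to 80 percent would then read from 0.24 down to 0.06 nM. Allowing for the antibody mix, the sample needs to be 0.36 nM, so a 1 in 30,000 dilution is close enough, made as 1 in 100, 1 in 100 and 1 in 3 for every condition.

We are fairly confident that this is below saturation, but less sure of the signal at the bottom, which depends on affinity and our reader. Before storage begins, we will run one twofold series of fresh stock from about 10 nM to 0.02 nM, to confirm that 0.06 to 0.3 nM is nearly linear and well above blank.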